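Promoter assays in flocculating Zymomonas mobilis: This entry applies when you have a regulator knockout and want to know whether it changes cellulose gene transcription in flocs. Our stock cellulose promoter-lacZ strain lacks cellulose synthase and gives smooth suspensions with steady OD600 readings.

1. Prepare reporter strains with and without the regulator in both synthase backgrounds. Losing synthase may change the regulator's effect, so sharing that deletion guarantees nothing.
2. Culture all four together under flocculating conditions, because effects can depend on growth conditions.
3. Homogenize, since flocs distort OD600. If they persist, normalize everything to lysate protein.
4. Compare each pair's fold change and absolute difference. This interaction is thinly documented and needs checking locally.
5. Draw conclusions from the synthase-positive pair, because an effect in smooth suspensions may be negligible in flocs.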